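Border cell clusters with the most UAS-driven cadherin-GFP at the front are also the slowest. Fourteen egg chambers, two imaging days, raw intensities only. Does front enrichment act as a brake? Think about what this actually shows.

It might, but these data show only that brighter fronts accompany slower clusters. My first suspicion is overall expression: UAS levels vary, and a cluster with more cadherin everywhere will have a brighter front without any enrichment. Imaging day, depth or stage could also link brightness to speed. Causation could even run backward, with stalled contacts accumulating cadherin. Border cells need E-cadherin for traction on nurse cells, so its presence at the front need not imply braking.

Reanalyze the existing movies first. Subtract background, exclude saturated images and calculate a front-to-back ratio, leaving out the bright polar cell contacts. Plot speed against both that ratio and whole-cluster intensity, with one point per chamber, colored by day, over the same stretch of migration. If only overall intensity tracks speed, suspect dosage. If the trend vanishes within days, suspect a batch effect. Fourteen chambers cannot reliably separate several factors.

If the ratio still predicts speed, check whether enrichment precedes slowing. Then repeat with endogenously tagged E-cadherin and a red membrane reference, aiming for 20 to 30 chambers over at least three days with fixed settings. Calling it a brake would ultimately require changing adhesion specifically at the front and seeing speed respond.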